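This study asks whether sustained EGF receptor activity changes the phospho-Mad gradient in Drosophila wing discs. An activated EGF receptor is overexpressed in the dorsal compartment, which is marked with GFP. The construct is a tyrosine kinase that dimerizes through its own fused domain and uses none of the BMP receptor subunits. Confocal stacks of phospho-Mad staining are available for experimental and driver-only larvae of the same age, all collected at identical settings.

The standard analysis attributes any staining difference to the construct's signaling, which can mislead when an overexpressed receptor also occupies a partner needed by the endogenous one. An activated Activin receptor, for instance, may lower phospho-Mad by taking Punt from Thickveins, and would call for a test with extra Punt. This construct uses no BMP receptor subunit, so that competition does not apply, and we will use the standard analysis.

We will outline the dorsal compartment from GFP with the phospho-Mad channel hidden. After background subtraction, we will extract anterior-posterior intensity profiles at matched distances on either side of the dorsoventral boundary. For each disc, we will calculate dorsal-to-ventral ratios of peak height and of gradient width at half maximum. These ratios will be compared between genotypes, with one disc per larva as the replicate, and differences will be reported with 95% confidence intervals.

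A change in either direction will be interpreted as a consequence of EGF receptor activity, which may include effects on growth and gene expression.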